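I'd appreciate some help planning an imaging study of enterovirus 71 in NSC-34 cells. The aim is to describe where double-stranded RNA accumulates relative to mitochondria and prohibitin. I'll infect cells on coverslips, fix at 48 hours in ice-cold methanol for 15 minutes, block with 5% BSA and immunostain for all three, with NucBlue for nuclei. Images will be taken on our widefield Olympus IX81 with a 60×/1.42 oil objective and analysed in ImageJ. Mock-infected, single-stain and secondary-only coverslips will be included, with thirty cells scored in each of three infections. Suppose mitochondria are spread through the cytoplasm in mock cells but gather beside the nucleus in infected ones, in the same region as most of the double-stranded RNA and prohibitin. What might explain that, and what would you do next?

Enteroviruses remodel secretory membranes into perinuclear replication organelles and disturb the cytoskeleton, which can draw mitochondria into the same region. Prohibitin is mainly mitochondrial, so it would be expected to move with them.

Cell rounding at 48 hours could also crowd everything beside the nucleus. This would explain the pattern only if the cytoplasm shrank about as much as the mitochondrial distribution, which cell outlines and comparison with infected cells that remain spread can establish.

Replication membranes derived from endoplasmic reticulum can lie within tens of nanometres of mitochondria, well below this microscope's resolution of roughly 250 nm. That would undermine a claim of replication on mitochondria, but it does not affect a description of clustering across several micrometres.

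The likeliest reading is that infection gathers mitochondria, carrying prohibitin, around the replication region. Next, collect deconvolved z-stacks at earlier times, such as 6, 12 and 24 hours, and measure mitochondrial distance from the nucleus relative to cell size in infected, bystander and mock cells. Add endoplasmic reticulum and Golgi markers. Immunoelectron microscopy could then identify the membranes involved, and prohibitin knockdown could test whether it contributes.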